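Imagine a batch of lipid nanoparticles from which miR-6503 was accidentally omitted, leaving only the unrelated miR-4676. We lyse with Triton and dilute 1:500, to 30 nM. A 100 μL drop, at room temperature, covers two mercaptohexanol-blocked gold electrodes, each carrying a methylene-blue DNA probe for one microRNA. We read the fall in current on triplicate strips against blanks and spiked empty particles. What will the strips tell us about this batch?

Each electrode responds when its probe hybridises, changing the position and mobility of the methylene blue and lowering the current. The drop contains about 3 pmol of miR-4676, ample for a small electrode, and no miR-6503. The question is whether anything else could lower the current at the miR-6503 electrode.

The obvious candidate is miR-4676 itself. To mimic the missing target, it would have to occupy an appreciable fraction of the wrong probe at 30 nM. Unrelated sequences typically share only short complementary runs, and duplexes of four to six base pairs have dissociation constants of roughly tens of micromolar or weaker at room temperature. Occupancy would then be well below 1%, whereas a full match binds tightly. Direct adsorption should also be slight, because mercaptohexanol covers the gold and the negatively charged probes repel RNA. Sharing a drop changes little, since the probes are anchored to separate electrodes.

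Residual detergent and lipid could also shift the current. However, assuming lysis in roughly 0.5 to 1% Triton, dilution leaves only 0.001 to 0.002%, well below the micelle threshold. Any small shift or drift should appear in the blanks and empty-particle standards as well, so it would not be counted as microRNA.

The strips should therefore reveal the omission correctly. The miR-4676 electrodes should show a clear fall in current, comparable to empty particles spiked to 30 nM, while the miR-6503 electrodes should remain within the scatter of the blanks, perhaps shifting by a few percent. A normal response to spiked miR-6503 will show that this silence is not a failed sensor. The batch should be reported as containing miR-4676, with miR-6503 below the detection limit, which in the undiluted lysate is 500 times the limit in the drop.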